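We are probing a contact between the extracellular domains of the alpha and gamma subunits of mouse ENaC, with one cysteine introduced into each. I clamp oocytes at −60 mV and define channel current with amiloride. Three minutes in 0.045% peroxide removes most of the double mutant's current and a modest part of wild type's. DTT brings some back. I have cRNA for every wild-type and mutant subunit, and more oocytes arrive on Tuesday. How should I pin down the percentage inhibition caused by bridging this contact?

Inject each single mutant alongside wild type and the double, and measure all four with 1 µM copper sulfate for about 40 seconds. This pulse can link a pair while sparing the controls. Peroxide can inhibit ENaC strongly through one unpartnered cysteine, beyond rescue by DTT, so your present comparison could exaggerate the bridge's effect.

After copper, wash and give 10 mM DTT for one minute. Look for inhibition confined to the double mutant that holds until DTT arrives. Reserve some oocytes for DTT alone, for two to five minutes, to detect spontaneous bonds.

On others, repeat your peroxide treatment with all four constructs, followed by a one-minute wash and two minutes of DTT. A single mutant that stays below wild type exposes the side reaction.

Express each response as the fraction of amiloride-sensitive current remaining, R. Calculate R_expected = R_alpha × R_gamma / R_wildtype, then whole-cell inhibition as 1 − R_double / R_expected. This correction is approximate, so quote the reagent with the quieter controls. Copper's advantage rests on one pair and needs confirming at yours.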